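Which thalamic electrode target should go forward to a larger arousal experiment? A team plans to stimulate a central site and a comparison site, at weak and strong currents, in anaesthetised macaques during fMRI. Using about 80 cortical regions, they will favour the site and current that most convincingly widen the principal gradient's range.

Compare targets under several embeddings, with one declared primary. Range comes from connectivity that is thresholded and then passed through a kernel, so any ranking inherits both choices. In macaques, BrainSpace's defaults detect widening with weak central thalamic stimulation but are inconclusive for strong stimulation, whereas cosine detects both. Defaults alone could therefore discard a useful current.

At alpha 0.5, run normalized angle at 10%, 50% and 90% density, plus cosine at 10%. Divide each stimulation effect by its scan-to-scan standard deviation. Report all four rankings, flag disagreements, and choose using the primary setting's standardized effects.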